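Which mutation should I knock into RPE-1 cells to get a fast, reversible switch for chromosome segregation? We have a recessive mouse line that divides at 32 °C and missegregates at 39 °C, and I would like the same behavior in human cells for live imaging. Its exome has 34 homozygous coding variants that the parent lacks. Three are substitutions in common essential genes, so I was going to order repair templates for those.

Ordering those three could leave you with three edited lines and no switch, because you have not identified the cause. Your mouse cells might completely lack a protein that segregation requires only at high temperature. That gene could look dispensable in screens run at 37 °C.

Reopen all 34 variants, including stops, frameshifts and canonical splice changes. Stain DNA, tubulin and actin after a day at each temperature, then rank genes by the failing stage and related processes. Test cDNAs for the best matches, covering both conserved substitutions in essential genes and damaging alleles regardless of essentiality. Wild-type cDNA should rescue, and mutant cDNA should fail.

Then check for protein at 32 °C and knock out the gene in the mouse parent at that temperature. Compare clones at 32, 37 and 39 °C. If they are heat sensitive and re-expression rescues them, the edit to try in RPE-1 is a knockout. If the evidence instead supports a heat-labile protein, copy the substitution.

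Few such mammalian nulls are documented, and thresholds may vary between cell types, so measure onset and reversibility in RPE-1 before planning your imaging.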